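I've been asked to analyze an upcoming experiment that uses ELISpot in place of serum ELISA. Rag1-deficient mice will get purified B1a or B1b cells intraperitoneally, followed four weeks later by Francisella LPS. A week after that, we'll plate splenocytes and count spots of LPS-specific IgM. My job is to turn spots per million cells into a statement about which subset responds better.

Each spot comes from a secreting cell, whatever its origin. My B1a recipients could contain B1b cells by then, so matching spot counts wouldn't prove matching responses. Since this varies from lab to lab, I'll check each mouse by peritoneal lavage at harvest. I'll split B1 cells by CD5 and multiply each subset's fraction of live cells by the live yield. If composition matches the input, I'll compare groups. If it's mixed, neither spots nor subset counts identify the responders' ancestry, and I'll label the results only by what we injected.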